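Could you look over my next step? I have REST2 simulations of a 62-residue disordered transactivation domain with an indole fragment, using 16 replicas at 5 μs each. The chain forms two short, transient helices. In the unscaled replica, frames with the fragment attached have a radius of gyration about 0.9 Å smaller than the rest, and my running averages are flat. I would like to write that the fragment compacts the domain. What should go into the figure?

Hold that sentence until you have simulated the domain alone. Detached frames can be around 1 Å more expanded than a true ligand-free (apo) ensemble despite flat averages, possibly because ligands capture compact conformations. That could cover your whole gap, although the offset is not established for every protein.

Match the apo run's force field, box, temperature ladder and length to yours. Count frames as bound when any protein–fragment heavy-atom distance is within 6 Å. Your main number is ΔRg = Rg(bound) − Rg(apo), with error √(SE_bound² + SE_apo²) from blocking. Show unbound minus apo beside it. If that rivals 0.9 Å, your original gap is no evidence of compaction.

Even if ΔRg is within error, examine the helices. Sum (1 − x⁸)/(1 − x¹²) over six-residue windows to get Sα, where x is the RMSD from an ideal helix divided by 0.8 Å. Plot −RT ln P(Rg, Sα) for apo and bound frames. Compare the compact helical populations, varying both cutoffs, since that state can grow without moving the mean.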